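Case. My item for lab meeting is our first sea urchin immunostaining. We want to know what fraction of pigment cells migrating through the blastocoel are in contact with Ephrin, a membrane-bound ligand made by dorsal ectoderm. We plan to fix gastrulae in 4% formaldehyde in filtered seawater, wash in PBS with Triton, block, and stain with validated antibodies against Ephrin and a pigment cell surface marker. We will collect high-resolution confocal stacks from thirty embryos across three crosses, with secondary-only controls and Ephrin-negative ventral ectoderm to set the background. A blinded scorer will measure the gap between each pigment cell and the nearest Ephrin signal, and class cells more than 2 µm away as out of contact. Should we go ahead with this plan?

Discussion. Validated antibodies, ventral background measurements and blinded scoring deal well with false signal and observer bias, and three crosses are reasonable for a first estimate. Confocal resolution is also adequate for a 2 µm gap. What remains untested is whether a gap in the stained embryo was a gap in the living one.

Suppose it was not. Sea urchin mesenchyme cells are known to extend very thin filopodia across the blastocoel, sometimes for tens of micrometres, and ectodermal cells make protrusions too. A pigment cell whose body lies 10 µm from the ectoderm could therefore be touching Ephrin through a process from either side. Such fine membrane structures often break or retract in ordinary formaldehyde fixation, and Triton can extract what remains. You would then measure a clean, reproducible gap and classify a contacting cell as out of contact.

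Would the surface marker rescue this? It would reveal pigment cell processes that survive, but could not tell you that others had gone. Neither background control would notice, and more embryos would repeat the same loss. Shrinkage of the blastocoel could produce the opposite error by bringing cells closer to the wall, although gross collapse should at least be visible in your stacks.

In favour of your plan, many pigment cells may lie directly against the ectoderm, where lost processes would not change their score. But your fraction depends on correctly classifying the more distant cells, and those are exactly the ones that would need protrusions to reach a membrane-bound ligand. I think undercounting is a substantial risk, though I cannot say how large it would be.

I would hold the thirty-embryo run for a small pilot. Image a few live gastrulae carrying a fluorescent membrane label, then compare protrusion number and reach after your protocol and after a gentler one, using a little glutaraldehyde and minimal detergent. Go ahead with whichever preserves both the processes and the antibody staining, measuring gaps from the nearest process. If neither does, report proximity to Ephrin and leave the distant cells' contact status unresolved.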